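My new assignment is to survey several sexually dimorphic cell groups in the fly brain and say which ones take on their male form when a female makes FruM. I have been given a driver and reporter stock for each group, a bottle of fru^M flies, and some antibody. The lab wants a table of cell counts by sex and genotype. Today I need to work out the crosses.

Most people would cross fru^M to each reporter and call the daughters transformed. That could put false negatives in my table. For Tk-GAL4 neurons, fru^M/+ females get an incomplete set, whereas fru^M/fru^4-40 females get the whole male set. Each has a single copy making FruM, so I cannot treat genotypes as equal by counting copies. Whether my other groups behave this way needs testing.

I will therefore move fru^4-40 into every reporter stock, by recombination where necessary, and judge sufficiency over the deficiency. Heterozygotes get a separate row. So do females without fru^M, the three male controls (+/+, +/fru^4-40 and fru^M/fru^4-40), and fru^F/fru^4-40 males for necessity.

I must also read the stock labels for fru^FLP. It is a hypomorph, so I will replace it with Otd-nls:FLPo.

Then I can identify cells by FruM and projections, tally them per hemibrain with dim ones flagged, run ANOVA with Tukey's test, and compare registered arbor volumes. Groups that still fall short over the deficiency go on my list of doublesex candidates.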